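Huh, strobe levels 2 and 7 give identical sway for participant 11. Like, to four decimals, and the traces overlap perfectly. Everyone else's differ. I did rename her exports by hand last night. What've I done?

You've almost certainly got the same recording under two names, probably from copying or overwriting a file while renaming. Two real trials never match to four decimals.

Before touching anything else, copy the folder as it stands. Then compare the two files by checksum or in a text editor. If they're identical, look for a timestamp or trial number in the header and match it to your session log to see which level you still have. If they differ, your script is probably loading one twice, perhaps through a loose filename match or a stale cached result, so print the paths it opens and rerun from scratch.

For a duplicate, re-export both trials from the acquisition software, which usually keeps the originals. Failing that, try the recycle bin, backups or cloud version history. Check her other files against the log too, because one slip can shift several labels without creating another duplicate.

If the lost trial is unrecoverable, mark it as missing, and drop both if you can't establish which level survived. Don't guess from the amount of sway. A mixed model can still use her remaining conditions.

From now on, keep raw exports read-only under their original names, and let a small spreadsheet map each filename to participant and level.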